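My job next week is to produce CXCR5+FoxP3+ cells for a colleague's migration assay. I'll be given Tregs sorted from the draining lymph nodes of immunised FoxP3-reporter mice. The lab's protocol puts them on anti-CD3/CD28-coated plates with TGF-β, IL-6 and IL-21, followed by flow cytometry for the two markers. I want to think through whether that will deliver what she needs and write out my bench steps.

IL-6 and IL-21 would worry me if I were starting from naive CD4 cells. Those end up with almost no FoxP3 after 3.5 days in this mixture, and need just TGF-β with anti-IFN-γ and anti-IL-4 to become lasting double-positives over that period. Tregs induced in culture would also be a concern, as the CXCR5+ cells they give in this mixture mostly lack FoxP3.

Mine are Tregs taken straight from immunised animals. They hold on to FoxP3 in TGF-β, IL-6 and IL-21, and they gain CXCR5 strongly. I don't need an explanation for that difference to use it. The simpler medium also gives double-positives from these cells, but that is no reason to replace a suitable protocol.

My steps are these:

1. I'll coat flat-bottom 96-well plates with anti-CD3 and anti-CD28 at 2 µg/mL each.
2. When the cells arrive, I'll check their purity and stain a small sample, so I know how much CXCR5 they had to begin with.
3. I'll seed at our protocol's density, with 5 ng/mL TGF-β and our regular amounts of IL-6 and IL-21 present from the start. Any blocking antibodies in the protocol go in then too.
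4. I'll set aside cells for fluorescence-minus-one controls. These Tregs already express FoxP3, so a well without TGF-β wouldn't serve as a negative for that marker.
5. If I have to replate, the fresh medium will have the same cytokines, including TGF-β.
6. On day 3.5, I'll stain an aliquot for viability, surface CXCR5 and intracellular FoxP3, and record both the fraction and the number of double-positives.

The remaining cells will stay unfixed for my colleague. My staining will tell her what they express, and her assay will show how they move. I'm running the lab's protocol as written, with IL-6 and IL-21 included.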